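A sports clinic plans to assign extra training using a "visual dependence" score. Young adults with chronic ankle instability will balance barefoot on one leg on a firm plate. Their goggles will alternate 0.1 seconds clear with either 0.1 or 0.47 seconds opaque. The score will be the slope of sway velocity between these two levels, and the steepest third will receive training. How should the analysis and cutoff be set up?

Model answer: A slope presumes that its horizontal axis measures more of a single thing. If moving along that axis also reduces something else that matters, the slope mixes two sensitivities, and a person who is highly sensitive to both can score zero.

The clinic's axis runs from 50% occlusion at 5 Hz to 82.5% at 1.75 Hz. Patients lose more vision but face slower flicker. Someone badly disturbed at both settings would get a flat slope, and someone especially troubled by the faster one would get a negative slope. Both would be denied training as visually independent.

No cutoff should be set on this score, because goggle levels do not form a dose scale. Even healthy adults show little additional sway beyond about 50% occlusion in this task. In ankle instability the faster, nominally easier level may be worse, although that finding is tentative and its mechanism unknown.

The clinic should add an eyes-open baseline and calculate 100 × (condition − baseline) / baseline separately for each setting. It should prespecify total velocity, counterbalance the order, and log failed attempts, which add practice and fatigue. The 5 Hz response is the better candidate score, but its repeatability needs checking before it decides anyone's treatment.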